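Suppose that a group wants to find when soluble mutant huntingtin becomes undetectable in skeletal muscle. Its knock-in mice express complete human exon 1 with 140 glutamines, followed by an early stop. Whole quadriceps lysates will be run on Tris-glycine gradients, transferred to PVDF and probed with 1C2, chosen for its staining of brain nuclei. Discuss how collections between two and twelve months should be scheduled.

Model answer: The design times a disappearance using a reagent validated in another application. Recognition need not carry over between preparations, and a decline can be timed only if the starting signal is visible. Here, nuclear staining is the sole support for a fragment blot, so blank early lanes could be mistaken for early protein loss.

In brain lysates, 1C2 can miss endogenous exon 1 huntingtin and PVDF can lose it, whereas mEM48 on nitrocellulose detects soluble and aggregated forms. Reports conflict, and muscle needs its own check.

Schedule a pilot at two months, comparing 1C2 with mEM48, initially at 1:50, on nitrocellulose with the stacking region retained. Include wild-type muscle and repeat-matched exon 1 transgenic brain. The control locates the fragment, near 50 kDa here but potentially 100 kDa on Tris-acetate. Book later collections, perhaps every two months, only after finding a mutant-specific starting band.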